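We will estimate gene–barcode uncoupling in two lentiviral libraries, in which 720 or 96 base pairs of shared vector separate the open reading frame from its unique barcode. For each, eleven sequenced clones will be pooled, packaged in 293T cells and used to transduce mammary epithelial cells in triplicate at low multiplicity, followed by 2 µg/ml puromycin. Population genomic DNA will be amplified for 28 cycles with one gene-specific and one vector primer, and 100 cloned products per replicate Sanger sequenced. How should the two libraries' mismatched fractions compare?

Picture one of your vector RNAs. It is packaged with a second genome, usually from a different clone because you pooled before packaging. Over the hours after entry, reverse transcriptase hops between the two, and a switch within the shared spacer joins one gene to another's barcode. Low multiplicity doesn't prevent this, since both RNAs arrive in one particle. Once integrated, the pairing stays fixed, and puromycin is indifferent to it.

The molecule could swap again during PCR, if an unfinished strand anneals to another clone's spacer. To account for the contrast, that would have to affect tens of percent of products. But your gene-specific primer amplifies only templates carrying that gene exponentially, leaving other partners scarce, and 28 cycles from genomic DNA should spend little time at plateau. I'd expect a few percent at most. Amplifying mixed DNA from separately packaged and transduced clones would measure that background.

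The 720 base pair library should therefore show clearly more mismatches. Assuming roughly 0.5 to 1 switch per kilobase, expect roughly 20 to 35 percent, against 4 to 8 percent for 96 base pairs. The ratio should fall somewhat below 7.5 because double switches restore the pairing, and 300 sequences per library will resolve the difference comfortably.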